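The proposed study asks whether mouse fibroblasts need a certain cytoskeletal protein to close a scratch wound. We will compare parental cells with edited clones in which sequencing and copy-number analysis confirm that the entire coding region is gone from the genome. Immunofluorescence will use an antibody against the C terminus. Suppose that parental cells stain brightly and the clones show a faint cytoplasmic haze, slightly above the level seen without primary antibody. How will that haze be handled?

We will treat the haze as background and analyse the clones as knockouts. Faint staining needs further investigation when an edit merely removes the start codon or shifts the frame just after it. In mouse cells, a transcript that survives such an edit can still produce a little protein from the intact downstream sequence. Our clones verifiably lack the whole coding region, so they have no template for either a shortened or a nearly full-length product.

The excess over the control without primary antibody does not change this reading. That control cannot show the primary antibody's cross-reactions, whereas the deletion clones do.

Parental and edited cells will be fixed and stained together, then imaged at identical settings within the linear range. We will subtract the clones' mean intensity from the parental intensity to obtain the specific signal. No siRNA test or additional null line is needed to interpret the haze.

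Wound closure will be compared across independent experiments. If the clones close wounds normally, we will conclude that the protein is dispensable in this assay.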